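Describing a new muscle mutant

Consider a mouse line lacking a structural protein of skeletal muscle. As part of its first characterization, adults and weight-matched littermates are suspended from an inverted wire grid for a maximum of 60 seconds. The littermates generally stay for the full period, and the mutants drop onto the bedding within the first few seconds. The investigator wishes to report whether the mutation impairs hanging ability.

The grid times answer this question. They become misleading when impaired mice last as long as controls by remaining motionless and securing themselves with hind paws and tail, and a thin rod is then needed to expose the deficit. These mutants fall almost at once, so no such strategy is concealing their impairment.

Plot every animal's latency and compare the genotypes with a log-rank test, treating mice still hanging at 60 seconds as censored. Report the difference as impaired hanging performance. There is no need to add a harder task.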